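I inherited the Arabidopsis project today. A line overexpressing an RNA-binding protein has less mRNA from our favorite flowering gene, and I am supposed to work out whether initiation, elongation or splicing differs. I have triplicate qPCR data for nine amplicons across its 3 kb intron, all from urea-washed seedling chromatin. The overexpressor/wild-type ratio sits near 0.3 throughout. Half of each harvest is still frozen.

I'm tempted to say initiation, but lingering lariats, weighted toward the 3' end, could hide faster splicing. Evidence for their retention is indirect, so I'll test it by tiling total RNA from the frozen halves.

Calibrated wild type comes first. If that slopes downward, lariat degradation (kd) beats elongation (v), and I must read a rising total ratio as slower splicing. An upward baseline reverses that reading.

Then I'll fit both ratio profiles using S(x) = F[(L − x)/v + 1/ks + fx/kd], for position x along length L. I'll estimate changes in initiation F and splicing ks, plus chromatin's retained fraction f, keeping total RNA's at 1.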